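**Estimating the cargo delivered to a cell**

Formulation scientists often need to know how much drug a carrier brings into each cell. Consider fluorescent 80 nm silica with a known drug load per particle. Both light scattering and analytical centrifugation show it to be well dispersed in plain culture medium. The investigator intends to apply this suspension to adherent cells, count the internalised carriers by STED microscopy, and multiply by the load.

The calculation requires countable images, so dilute the carrier freshly into medium containing 10% serum. Without serum, even well-dispersed silica can form micrometre-sized agglomerates at cell surfaces, which neither suspension test examines. These saturate the detector and cannot be segmented, and dimming the laser conceals single carriers.

Inspect an exposed coverslip first, since cells and coatings differ. Proceed if the spots are discrete, and reduce the dose if clumps remain. Multiplying count by load then approximates delivery in serum, provided that each spot is one carrier and still holds its cargo.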